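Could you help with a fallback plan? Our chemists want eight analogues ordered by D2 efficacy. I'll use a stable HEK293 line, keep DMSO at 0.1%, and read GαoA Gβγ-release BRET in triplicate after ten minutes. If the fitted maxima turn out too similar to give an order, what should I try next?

You'd be comparing the tops of a strongly driven response. When a system has more drive than it needs, much can be lost without the output changing. In prostate cancer cells given an androgen receptor blocker, for example, harsh stress hides the delay in RNA-protein granule assembly caused by receptor knockdown, probably by overriding the receptor's contribution.

Your excess would come from spare receptors. At GαoA, even an agonist reported inactive in cAMP assays can equal dopamine, so your chemists could conclude that their substitutions do nothing.

Not every lab finds this, so run aripiprazole beside dopamine. If that weak agonist reaches the same top, expect 95–100% from your agonists too, however many replicates you add. Move to Gαi1 activation or arrestin recruitment, keeping the ten-minute read and constant GRK2, and rank there. Weak arrestin responses won't by themselves show bias. For that, fit the operational model and require dopamine-normalised log(τ/KA) values to differ significantly between pathways.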